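Dear colleague,

The probe Flipper-TR is meant to map membrane tension through its fluorescence lifetime. Yet a cell's underside shows a long-lifetime rim even where the edge is retreating, probably because the image includes unattached membrane bending upward. Attribute that rim to protrusion and you exaggerate the tension it produces.

Solution NMR is meant to describe the brain pigment neuromelanin, but only a little of it dissolves. Trace compounds travelling with it therefore loom large and get listed among its constituents, although some vanish on repeated extraction. The physics differs, but both readings mistake proximity for membership. Now to your plan.

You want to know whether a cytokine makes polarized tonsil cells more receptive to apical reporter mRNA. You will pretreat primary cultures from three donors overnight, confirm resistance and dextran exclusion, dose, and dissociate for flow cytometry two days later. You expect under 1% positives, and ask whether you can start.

Dissociation is your extraction: it pools the sheet with any unpolarized cells riding on it. With positives so scarce, a few riders could dominate, as the trace compounds do. An overhead image would merge them too, much as the rim probably merges two membranes. Your barrier tests won't warn you, because the sheet below is intact. I can't say that it will happen with this reagent, but a cytokine that merely increased the riders could seem to open the apical surface.

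Please change the readout first. Fix on the membrane, stain nuclei, ZO-1 and E-cadherin, and mount with a spacer. Take confocal sections at most 1 µm apart, and view every positive from both sides, in XZ and YZ. Keep separate totals for cells within the junctional belt and cells above it. Don't discard the latter as you would a stray peak, because epithelia can eject cells after entry. Include undosed inserts with and without cytokine, collect apical washes and fix some cultures early. Positives appearing first within the sheet and later above it would suggest extrusion.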